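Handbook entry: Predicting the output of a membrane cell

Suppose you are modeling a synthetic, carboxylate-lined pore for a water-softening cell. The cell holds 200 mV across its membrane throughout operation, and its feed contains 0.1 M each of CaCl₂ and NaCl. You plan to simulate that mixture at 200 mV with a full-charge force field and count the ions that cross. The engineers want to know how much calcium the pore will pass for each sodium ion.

A strong field can erase a pore's calcium preference, as happens in a simulated CaV1 channel between 100 and 200 mV. That misleads when someone raises the voltage to collect events and then applies the ratio to gentler conditions. This cell operates at 200 mV, so whatever that voltage does to selectivity belongs in the prediction.

1. Set the field so that field times box height equals 200 mV. The charges are unscaled, so no scaling factor is needed.
2. Match the feed composition, because the ions compete for the pore and the ratio depends on the mixture.
3. Discard equilibration and count only complete passages, subtracting any in the reverse direction. Ions that enter and retreat deliver nothing.
4. Divide net Ca²⁺ crossings by net Na⁺ crossings, and take a confidence interval from independent runs. The rarer ion largely sets the precision.
5. State the voltage and feed beside the ratio, since these are the conditions it describes.

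Run at 200 mV as planned and give the engineers that ratio.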